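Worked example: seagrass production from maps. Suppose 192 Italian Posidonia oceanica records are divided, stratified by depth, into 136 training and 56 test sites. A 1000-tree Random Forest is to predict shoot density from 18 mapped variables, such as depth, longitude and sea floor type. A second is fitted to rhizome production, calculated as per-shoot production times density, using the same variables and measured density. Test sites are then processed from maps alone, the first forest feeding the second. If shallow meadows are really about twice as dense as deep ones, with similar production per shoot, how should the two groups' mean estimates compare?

I start with what the final estimate responds to. Production is per-shoot production multiplied by density, so the second forest should lean heavily on density. At test sites, that density comes entirely from maps. Depth is among the mapped variables, and stratification puts both shallow and deep meadows in training, so a twofold contrast should be easy to learn.

Could I lose it by feeding predicted densities into a forest trained on measured ones? Errors will certainly carry through and make individual estimates less accurate. But production is roughly proportional to density, so scatter largely averages out in group means. The systematic part is that forests pull extremes towards the middle, and two in sequence can do so twice. To erase the contrast, the first would have to miss most of a strong depth effect. That seems unlikely with 136 training sites, and the second also receives depth directly.

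I also wonder whether the chain could manufacture the signal, since density is built into production. If density were unrelated to the maps and per-shoot production stayed similar, I would get about the same mean for both groups. The arithmetic link can flatter a fit using measured density, but the test sites never supply that measurement.

I therefore expect mean estimated rhizome production per unit area to be clearly higher in shallow meadows, approaching twice the deep value. The ratio will probably be somewhat compressed, roughly 1.5 to 2, with shallow meadows slightly underestimated and deep ones slightly overestimated.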